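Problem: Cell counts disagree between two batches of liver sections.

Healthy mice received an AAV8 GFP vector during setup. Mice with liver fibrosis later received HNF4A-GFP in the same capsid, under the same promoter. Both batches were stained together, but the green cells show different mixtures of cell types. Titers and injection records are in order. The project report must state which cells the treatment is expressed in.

Likely cause: Both counts may be correct. Disease and cargo changed together, and either can shift expression despite a shared capsid and promoter. Fibrosis alters access to cells, while a transcription factor can alter the cells that receive it. The size of the cargo effect in your liver model has to be measured.

Remedy: Base the report on fibrotic mice given HNF4A-GFP at the intended dose, route and disease stage. Run healthy and fibrotic GFP-only groups beside them. Comparing the two GFP groups reveals the effect of disease, and comparing the two fibrotic groups reveals the effect of cargo.

Sample during the first week and at the endpoint, since some expression may be brief. Stain for GFP and HNF4A with hepatocyte, endothelial, stellate and macrophage markers. Score scars and parenchyma separately, giving cells per area as well as percentages, because treatment may reduce scarring.

Before calling any population negative, assay it for vector-derived RNA and vector genomes. Fluorescence alone cannot separate reduced entry from silencing, faint expression or cell death.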